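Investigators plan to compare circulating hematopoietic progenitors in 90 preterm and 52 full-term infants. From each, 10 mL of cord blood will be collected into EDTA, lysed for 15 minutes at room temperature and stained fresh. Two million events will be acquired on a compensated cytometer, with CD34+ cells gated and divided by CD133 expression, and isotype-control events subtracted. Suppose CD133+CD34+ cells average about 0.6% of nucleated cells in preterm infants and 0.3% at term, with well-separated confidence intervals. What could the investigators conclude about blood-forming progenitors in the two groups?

They could conclude that cells with a primitive blood-forming progenitor phenotype are about twice as frequent among nucleated cells in preterm cord blood as at term.

Endothelial progenitors can share CD34 and CD133, but they are far too rare to explain this gap. The great majority of CD133+CD34+ cells in cord blood are hematopoietic, whereas an endothelial explanation would require them to make up at least half of the preterm population. The counting is also ample: two million events give roughly 12,000 positive cells per preterm sample and 6,000 per term sample. With identical handling, 142 infants and well-separated confidence intervals, the higher frequency in preterm infants is convincing.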